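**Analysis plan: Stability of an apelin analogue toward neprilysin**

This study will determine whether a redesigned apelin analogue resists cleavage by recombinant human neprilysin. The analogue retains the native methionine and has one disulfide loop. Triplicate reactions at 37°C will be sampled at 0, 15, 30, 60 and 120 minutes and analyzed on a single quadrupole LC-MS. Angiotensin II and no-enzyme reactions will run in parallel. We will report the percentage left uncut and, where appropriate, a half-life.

**Endpoint.** Uncleaved peptide is defined as the sum of unmodified and oxidized full-length forms. Oxidized material can approach half of the total within two hours, so the unmodified signal alone could assign a half-life to a resistant analogue. The no-enzyme reaction will not serve as a correction. Limited evidence suggests that oxidation varies with the enzyme preparation, and we will therefore measure it in each aliquot.

**Sampling.** Reactions will contain N,N-dimethylbenzamide as the internal standard. Time zero will be drawn before enzyme addition, and aliquots will be quenched with an equal volume of 0.5 M EDTA.

**Acquisition.** Initial and final samples will be scanned over m/z 300–1200 for fragments and oxidized analogue. Every full-length form detected will be monitored at m/z = (M + 15.999n + 1.007z)/z, where M is average mass, n is the number of added oxygens and z is charge. We will check n = 0, 1 and 2, or higher if indicated, and keep the same abundant charge states throughout.

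**Peak assignment.** Each form will be integrated at its own retention time, with sulfoxides expected earlier. A cut within the loop adds 18 Da and can resemble oxidation at high charge. Doubtful samples will be reduced, which splits the cleaved product but leaves oxidized peptide full length.

**Calculation.** After summing over charge states, we will calculate:

R(t) = (unmodified area + all oxidized areas)/internal standard area

Percent uncleaved = 100 × R(t)/R(0)

Should the total drift as oxidation increases, each area will be divided by its relative response, established with a deliberately oxidized standard.

**Interpretation.** A constant total without fragments will support resistance only if angiotensin II is cleaved. A declining total with accumulating fragments will be fitted for a half-life. Decline without fragments will prompt checks for adsorption and unmonitored modifications. The oxidized fraction will be reported separately, and the total will not be taken as a measure of potency.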